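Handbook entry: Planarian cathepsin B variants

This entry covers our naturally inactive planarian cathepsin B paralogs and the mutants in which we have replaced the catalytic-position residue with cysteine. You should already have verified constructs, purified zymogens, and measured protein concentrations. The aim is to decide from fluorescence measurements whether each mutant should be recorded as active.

1. Prepare mutant and parent identically, because their difference decides the result. Include blanks, zymogen, a pepsin-only mock, and an active relative.

2. Activate with immobilized pepsin at pH 4 and room temperature, sampling closely during the first minutes. Repaired paralogs can quickly digest themselves.

3. Add 10 µM pepstatin A, pellet the beads, and assay at once to limit decay.

4. Measure initial slopes with about 70 nM enzyme, 25 µM Z-Phe-Arg-AMC, and 2 mM DTT in citrate-phosphate buffer. Scan pH, since the optimum may differ from that of relatives.

5. Record rescue when cleavage reproducibly rises with processing and concentration while parent and mock stay at background. Confirm by protein digestion with pepstatin present.

6. Check by gel that processed parent remains, because a degraded control proves nothing.

7. Titrate E-64 from 0.01 to 100 µM, giving inhibitor and vehicle the same fifteen-minute preincubation to account for decay. Weak inhibition or absent DCG-04 labeling does not cancel rescue, since one repair need not normalize binding. Evidence for such resistance is slim, so test each variant.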